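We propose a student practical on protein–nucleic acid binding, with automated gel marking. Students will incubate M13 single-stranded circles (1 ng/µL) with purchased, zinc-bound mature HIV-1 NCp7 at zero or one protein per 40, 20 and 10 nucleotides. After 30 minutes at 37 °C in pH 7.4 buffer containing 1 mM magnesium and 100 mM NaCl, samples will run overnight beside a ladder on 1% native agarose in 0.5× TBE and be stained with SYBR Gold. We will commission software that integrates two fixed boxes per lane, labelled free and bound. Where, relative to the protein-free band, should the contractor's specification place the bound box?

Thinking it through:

Would the bound DNA run above the free band? That is the usual expectation, since protein adds bulk and cancels charge. But it assumes the DNA keeps roughly the same shape in both lanes. I doubt that here.

How much does the protein add? NCp7 is only about 6 kDa. At one per ten nucleotides, it roughly triples the particle's mass and offsets a good part of its charge. Yet agarose sieves by dimensions, and free M13 is a loose, partly folded circle of about 7,000 nucleotides. It should be fairly expanded in dilute TBE. NCp7 is a nucleic acid chaperone and condensing agent. It can draw that circle into a much tighter particle, which passes through the pores more easily.

Which effect wins? Each protein covers about five to eight nucleotides, so all your ratios are below saturation. The complexes should remain negatively charged. I expect compaction to outweigh the lost charge, making the band run faster as protein increases.

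Could everything stick in the wells instead? That is more likely near saturation and at higher DNA concentrations. At 1 ng/µL, I'd expect it mainly at your highest dose, if at all. Could the protein fall off overnight? Some might, but low ionic strength favours binding.

Will there be two clean populations? Probably not. Each circle carries hundreds of proteins, so the band should move progressively. The lowest dose may overlap the free box, and the box ratio won't be a true fraction bound.

I would specify the bound box below the protein-free band, farther from the wells and toward the anode. I'm moderately confident of the direction, but can't predict the distance. Run the exact titration once before the contractor fixes the coordinates.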